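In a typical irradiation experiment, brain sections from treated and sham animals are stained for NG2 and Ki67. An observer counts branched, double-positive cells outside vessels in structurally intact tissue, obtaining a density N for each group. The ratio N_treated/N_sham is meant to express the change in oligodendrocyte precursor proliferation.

Dividing microglia can display NG2 and retain branches without overt injury, so N = P + M, where P represents dividing precursors and M represents dividing NG2+ microglia. Co-staining for Iba1 measures c = M/N, giving P = N(1 − c). Therefore:

P_treated/P_sham = (N_treated/N_sham) × (1 − c_treated)/(1 − c_sham).

The last factor cancels only if contamination is equal. That cannot be assumed, because dividing microglia increase around eightfold in young adult rats a week after 10 Gy. No established value of c exists, so measure it in both groups before attributing the ratio to precursors.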